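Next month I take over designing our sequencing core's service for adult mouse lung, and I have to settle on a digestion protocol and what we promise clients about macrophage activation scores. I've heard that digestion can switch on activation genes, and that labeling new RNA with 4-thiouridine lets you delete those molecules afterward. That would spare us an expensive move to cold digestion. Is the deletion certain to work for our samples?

No, though it's the first thing to try. In warm-dissociated mouse hippocampus, dropping molecules with two or more T-to-C conversions folds the seemingly activated microglia in with the rest. For lung macrophages, that gives me grounds for a pilot but falls short of a guarantee.

Nor can I assume that ice would solve it. Zebrafish larvae keep transcribing heat shock genes through a cold digest, and lung could share that behavior.

I'll start with replicate bulk digests, labeled and unlabeled, beside lung homogenized straight away and, if practical, intact pieces labeled for the same time. Once I've seen that the label went in, I'll look for activation genes labeled more heavily than in intact tissue. If there are any, I'll remove labeled molecules and see how close expression comes to the intact level. For single cells, I'll try the two-conversion rule and recluster without touching the settings.

I'll postpone the cold protocol purchase, and offer corrected scores only if the pilot brings those genes near intact levels.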